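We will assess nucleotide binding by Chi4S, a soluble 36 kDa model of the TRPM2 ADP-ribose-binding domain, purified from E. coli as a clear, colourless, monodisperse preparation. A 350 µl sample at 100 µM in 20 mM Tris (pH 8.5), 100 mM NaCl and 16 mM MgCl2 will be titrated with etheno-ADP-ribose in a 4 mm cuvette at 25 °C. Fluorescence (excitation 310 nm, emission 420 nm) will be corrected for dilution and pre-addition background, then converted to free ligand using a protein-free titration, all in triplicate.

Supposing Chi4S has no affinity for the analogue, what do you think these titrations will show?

If Chi4S has no affinity for etheno-ADP-ribose, all the added analogue stays free, and the corrected fluorescence should follow the protein-free titration.

The question is whether 100 µM protein, about 3.6 mg/mL, could dim the signal without binding, since lost fluorescence would be counted as bound ligand. Absorption is one route, but 310 nm lies beyond nearly all tryptophan and tyrosine absorbance, and a colourless protein absorbs essentially nothing at 420 nm. Allowing an absorbance of a few hundredths per centimetre at 310 nm, the roughly 2 mm path to the centre of the cuvette would cost about 1–2% of the light. A clear, monodisperse sample scatters little, and the background subtraction removes the protein's own signal.

Collisional quenching is similarly limited. Even taking a generous rate constant of 10¹⁰ per molar per second and a lifetime of roughly 20 ns, 100 µM quencher would reduce emission by only about 2%, and most encounters with a protein surface would not quench. Any self-absorption by the analogue at high concentrations is shared by the reference titration.

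These effects are too small to resemble appreciable binding, so the design should give a clean negative. The curves with and without Chi4S will overlap to within a few percent. Calculated free ligand plotted against total ligand will follow a straight line through the origin with a slope close to one, and bound ligand will remain near zero, with no saturable component.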